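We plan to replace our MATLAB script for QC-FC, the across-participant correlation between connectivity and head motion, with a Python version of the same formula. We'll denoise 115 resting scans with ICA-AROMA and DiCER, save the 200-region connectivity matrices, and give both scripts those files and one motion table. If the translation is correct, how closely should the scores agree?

Your comparison rests on one of many outputs that an analysis could have produced. That can mislead when a different, equally defensible output would change the verdict. In NMR binding measurements, for instance, following a different proton can reverse which molecule seems to bind more tightly. ICA-AROMA starts randomly and DiCER amplifies the resulting differences, so rerunning a cohort like yours can even change the sign of mean QC-FC. Ranking such pipelines takes about ten runs.

Your scripts, however, read the same saved matrices. Another decomposition might move the score, but it would move it equally for both. Expect agreement to rounding error. Denoise once, compare the outputs connection by connection, and treat anything larger as a difference in the code.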